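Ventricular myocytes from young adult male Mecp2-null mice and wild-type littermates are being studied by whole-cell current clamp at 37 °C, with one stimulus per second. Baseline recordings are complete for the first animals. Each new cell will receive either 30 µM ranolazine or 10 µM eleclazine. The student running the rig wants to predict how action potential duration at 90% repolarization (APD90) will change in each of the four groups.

An action potential ends as outward current removes positive charge from the cell. If K is total outward current, S is the magnitude of late sodium current and J is that of other inward currents, then

C × dV/dt = −(K − S − J).

Repolarization time is thus the integral of C/(K − S − J) across the voltage range traversed. Two consequences follow. Where the denominator is small, removing even a little S can noticeably shorten that time. Conversely, a modest fractional loss of K can outweigh substantial block of S. The label "late sodium blocker" therefore cannot fix the direction of change.

1. Predict prolongation with 30 µM ranolazine in both genotypes. It does inhibit S, but other actions apparently dominate. Noting that mice have negligible IKr removes just one candidate from K. Block of another potassium current is plausible but unproven.
2. Predict shortening with the more selective eleclazine at 10 µM in both genotypes. Basal S appears to contribute to repolarization, so wild-type cells are not an unresponsive control, and their percentage change may resemble that of mutants.
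3. Check that each drug lowers S at these concentrations. Deliver a one-second pulse from −120 to −20 mV at ten-second intervals. Repeat with N-methyl-D-glucamine in place of external sodium, subtract that record, integrate from 350 to 800 ms, and divide by the capacitance C.
4. For each paced cell, calculate 100 × (drug APD90/baseline APD90 − 1). Add triangulation, APD90 − APD25, to capture changes late in the waveform.
5. Follow vehicle-treated cells for the same time to exclude drift.

If S falls with both drugs while the durations diverge, suspect ranolazine's other targets and judge the role of S from eleclazine. These directions have limited experimental support, so establish their sizes in pilot cells. They should not be carried over to humans.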